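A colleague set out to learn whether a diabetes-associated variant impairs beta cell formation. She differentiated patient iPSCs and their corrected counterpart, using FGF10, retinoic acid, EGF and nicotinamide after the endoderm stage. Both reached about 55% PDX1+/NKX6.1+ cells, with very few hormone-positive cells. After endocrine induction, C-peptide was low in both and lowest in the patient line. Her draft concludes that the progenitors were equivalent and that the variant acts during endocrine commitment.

Measure CDX2 inside each line's PDX1+/NKX6.1+ population before assigning the defect to a stage. Nothing in these media inhibits BMP, and under those conditions apparently good progenitors can express intestinal genes and produce very little C-peptide. Matching percentages and a shortage of early hormone-positive cells therefore do not establish equivalent starting material.

Stain stage 4 samples for the three proteins together, with definitive endoderm setting the negative gate. Plot CDX2 against NKX6.1 and divide the triple-positive count by the double-positive count. Bulk CDX2 expression cannot substitute, because it includes NKX6.1-negative cells that also occur in productive cultures.

If overlap is substantial, repeat both lines with and without 50 ng/mL Noggin over stages 2–4, checking that CDX2 drops and progenitor formation holds. Induce all arms identically, read NEUROD1 and NKX2.2 around day three, and finish with C-peptide/NKX6.1. Those readouts are essential, since a short early LDN193189 treatment can improve the stain while leaving output poor.

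Support for the Noggin rescue is narrow, and CDX2 is not a proven cause, so the draft should treat co-expression as a warning of altered patterning.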